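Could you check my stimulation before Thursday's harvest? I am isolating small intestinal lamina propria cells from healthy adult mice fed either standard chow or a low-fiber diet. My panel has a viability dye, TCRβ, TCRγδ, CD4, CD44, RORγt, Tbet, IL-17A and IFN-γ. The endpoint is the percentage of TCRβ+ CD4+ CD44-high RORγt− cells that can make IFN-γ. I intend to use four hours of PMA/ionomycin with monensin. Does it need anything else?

Direct PMA/ionomycin stimulation is the standard approach, and it has a blind spot in this tissue: RORγt+ γδ T cells make almost no IFN-γ with it. Those cells need 3 hours of IL-23 beforehand, and even IL-12 priming undercounts their IL-17A/IFN-γ double producers. Your endpoint, however, is in RORγt− CD4 αβ T cells. Conventional Th1 cells in that gate readily make IFN-γ after PMA/ionomycin, so go ahead without priming.

Incubate in complete medium at 37°C for your four hours with PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin at the supplier's recommended dose. Keep a monensin-only well from every mouse. Wash, stain for viability and surface markers, then fix and permeabilize for the intracellular antibodies. PMA can lower surface CD4, so check that your gate includes the dimmer cells.

Divide the IFN-γ+ count by the number of live cells in your target gate, multiply by 100 and subtract the control percentage. Process both diet groups together so that digestion and stimulation times match.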